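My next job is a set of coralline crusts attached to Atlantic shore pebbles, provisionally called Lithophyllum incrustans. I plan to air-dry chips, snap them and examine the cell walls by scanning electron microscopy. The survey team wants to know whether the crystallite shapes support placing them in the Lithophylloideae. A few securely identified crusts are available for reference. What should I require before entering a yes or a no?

A yes is straightforward. I'll examine the epithallial and meristem walls as usual and accept clear outer rhomboidal plates, viewed face-on, with radial rods further in.

A no takes more care. In free-living Mediterranean L. racemus and L. pseudoracemus, one specimen has regular plates in its basal hypothallus but irregular shapes in the perithallus and often the epithallus. Reading only the surface can therefore miss the trait. That pattern isn't established for attached crusts or other species, and results vary between labs, so I need to see what my reference crusts do.

For each, I'll image walls between filaments in all three tissues, using a single fracture and fixed magnification. Then I'll score them without tissue labels and compare how frequently rhomboids are clear.

When a survey chip gives only vague shapes, I'll try its hypothallus, preferably prostrate cells overgrowing an old conceptacle, and compare it with reference hypothallus. If none is exposed, I'll enter "unclear" and list the tissues examined.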